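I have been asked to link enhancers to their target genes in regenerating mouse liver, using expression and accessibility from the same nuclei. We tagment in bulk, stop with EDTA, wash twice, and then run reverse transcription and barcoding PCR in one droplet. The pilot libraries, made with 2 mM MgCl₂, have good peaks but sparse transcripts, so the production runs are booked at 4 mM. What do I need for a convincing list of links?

The extra magnesium will share a droplet with whatever Tn5 and free adapters survived washing. Both probably generate off-peak reads, which would weaken my peak–gene correlations. I'll keep 4 mM for the RNA, but supplement the master mix before encapsulation with 1 µM unamplifiable decoy duplex to capture Tn5 and 0.5 µM 3′-blocked oligonucleotide complementary to the adapter, both final in the droplet. Before production, I'll split one liver preparation and confirm, at matched depth, that the fraction of reads in peaks approaches its 2 mM value while the RNA gain remains.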